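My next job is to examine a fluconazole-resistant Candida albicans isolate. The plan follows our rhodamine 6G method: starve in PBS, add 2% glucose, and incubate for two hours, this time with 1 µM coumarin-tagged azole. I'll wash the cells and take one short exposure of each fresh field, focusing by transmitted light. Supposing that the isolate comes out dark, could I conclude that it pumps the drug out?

Bleaching would be most people's first thought, but a single short exposure of an untouched field gives it little opportunity. My real difficulty is that I'd be interpreting an absence, using conditions validated for some other molecule. An empty cell may have expelled a compound or may never have accumulated it. Unless the conditions are known to fill a cell that exports poorly, I can't tell which.

With rhodamine, susceptible cells stay bright in glucose buffer, so darkness means something. With this azole, they are dark too. I would get the expected picture whatever the isolate's resistance mechanism, and might credit pumps that have nothing to do with it. Omitting glucose wouldn't help either. Visible labeling probably requires growth, though that explanation hasn't been tested directly.

So I can't carry the rhodamine method over. I'll dilute overnight cultures of the isolate and a susceptible control 1:50 into YPAD and shake them for two hours at 30 °C. The probe goes straight in at 1 µM for two hours, with PBS saved for washing and mounting. A dark isolate beside a labeled control would show reduced accumulation, and I'd confirm efflux separately by watching glucose-driven rhodamine loss.

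I also need to keep the control honest. This probe is a working drug, and a long exposure can swell its own signal in susceptible cells, probably by permeabilizing them, which would overstate the gap. I'll collect a time course with the less potent enantiomer alongside, and make my comparison while the two still track each other.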